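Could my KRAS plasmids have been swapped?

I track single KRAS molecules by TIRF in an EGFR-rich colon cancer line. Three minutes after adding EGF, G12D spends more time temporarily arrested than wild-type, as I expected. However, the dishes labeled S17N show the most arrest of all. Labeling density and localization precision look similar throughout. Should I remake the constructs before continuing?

Sequence them if you like, but correct plasmids can give that order. Arrest reports attachment to something slow, which includes activators. S17N binds effectors poorly yet holds exchange factor several times more tightly than wild-type does. After EGF, SOS1 can spend roughly double the time trapped that BRAF does, which probably explains your ranking.

Think of total trapping as Σ pᵢfᵢ, the share of time in each state multiplied by how trapped that state is, summed over states. A large SOS1-bound share raises the total without any signaling.

Not every lab sees this, and it may depend on strong SOS1 recruitment, so check your line:

1. Make receptor-inhibited wild-type your negative control.
2. Track SOS1 and BRAF at the same three-minute point.
3. Image S17N and SOS1 in two colors, comparing area-normalized pair distances with those for an inert membrane protein.
4. Confirm low GTP loading by pull-down.
5. Deplete SOS1 and repeat the tracking.

Colocalization with low loading suggests unproductive upstream binding. A fall in arrest after depletion would support SOS1 as the cause.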